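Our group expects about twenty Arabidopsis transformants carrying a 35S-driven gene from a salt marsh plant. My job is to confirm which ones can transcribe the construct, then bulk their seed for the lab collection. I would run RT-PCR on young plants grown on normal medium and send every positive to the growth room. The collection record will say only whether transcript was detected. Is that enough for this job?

Yes, plants on normal medium will answer your question. Unstressed measurements become misleading when someone uses them to interpret a tolerance assay. A 35S transgene that is strongly expressed in Arabidopsis on normal medium can lose much of its transcript under salt, so a failure to protect may then be inconclusive. That kind of experiment needs expression measured with and without the stress.

Your record will state only that a transformant can transcribe the construct, and every positive will be kept. No judgment about tolerance rests on the screen, whatever habitat the gene comes from.

Take a little leaf tissue from each plant, extract RNA and treat it with DNase. Run RT-PCR for the transgene and for a reference gene that confirms the cDNA is usable. Include wild type to check primer specificity, and reactions without reverse transcriptase to reveal any remaining genomic DNA. Write the growth medium beside each result so that the record is clear. Then move the positive plants to soil and bulk their seed as planned.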